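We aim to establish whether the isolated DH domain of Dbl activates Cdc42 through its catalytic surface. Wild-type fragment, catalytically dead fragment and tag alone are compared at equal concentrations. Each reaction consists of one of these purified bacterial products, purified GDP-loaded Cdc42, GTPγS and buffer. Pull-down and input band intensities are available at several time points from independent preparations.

The dead fragment will serve as an ordinary negative control. In cells, that choice needs care, because myosin II inhibits endogenous Dbl-family exchange factors through their DH domains, and a dead fragment can raise Cdc42-GTP, apparently by displacing them. These reactions contain only purified components. There is no myosin and no other exchange factor to release, so that route cannot operate.

We will subtract blot background, confirm that bands lie within the linear detection range, and divide pulled-down Cdc42 by input Cdc42 at each time point. We will then fit a slope to the early, linear part of each time course. The wild-type slope minus the dead-fragment slope will estimate exchange that depends on the mutated surface, with uncertainty calculated across independent preparations. Tag alone will show spontaneous loading and reveal any residual mutant activity.

Faster loading with wild-type will be read as catalysis, and no myosin experiments are needed. The cellular effect varies between laboratories, so anyone later moving these constructs into cells should check the mutant against tag alone there.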